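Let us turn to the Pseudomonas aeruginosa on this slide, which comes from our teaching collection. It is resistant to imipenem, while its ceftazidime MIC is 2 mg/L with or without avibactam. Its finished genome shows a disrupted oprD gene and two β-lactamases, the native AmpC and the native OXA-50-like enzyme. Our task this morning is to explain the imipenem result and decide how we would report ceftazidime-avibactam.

You might hesitate over that low MIC, and with an uncharacterised isolate you would be right to. A minority of Pseudomonas strains that make a metallo-enzyme such as VIM still read susceptible, seemingly because test broth is short of the zinc they need. If MICs were all we had, I would ask for PCR or a lateral flow test before crossing off class B.

But look at what we know about this strain. Its genome is finished, and its two β-lactamases belong to classes C and D. The question of class B has been answered directly, and no amount of zinc can activate an enzyme that the organism does not encode.

So we read the pattern in the ordinary way. Imipenem enters largely through the OprD porin. Lose that channel, with the native AmpC slowly hydrolysing what still gets in, and the cell becomes resistant. Ceftazidime does not rely on OprD, so it keeps working. We write down porin loss as the mechanism and report ceftazidime-avibactam as susceptible, just as measured.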